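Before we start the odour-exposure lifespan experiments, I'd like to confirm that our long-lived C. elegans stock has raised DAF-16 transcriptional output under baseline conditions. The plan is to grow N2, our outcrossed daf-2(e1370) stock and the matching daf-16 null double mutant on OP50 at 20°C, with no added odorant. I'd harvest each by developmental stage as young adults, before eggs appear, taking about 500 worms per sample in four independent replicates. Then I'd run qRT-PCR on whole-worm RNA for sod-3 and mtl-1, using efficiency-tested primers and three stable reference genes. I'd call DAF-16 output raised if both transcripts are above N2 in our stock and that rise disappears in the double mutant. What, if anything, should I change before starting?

Your measurement will be the abundance of two amplifiable sequences, relative to three references, averaged over whole worms. Several things besides DAF-16 activity could move that number, so it is worth seeing whether any would pass your test.

Both sod-3 and mtl-1 can respond to stress, and other regulators contribute to their expression. However, a rise that did not need DAF-16 should persist in the double mutant, and you would reject it. Stress from handling should affect all three strains, and an accident on one plate is unlikely to recur across four independent replicates.

The makeup of the sample could also mislead. Because daf-2 animals develop more slowly, harvesting by the clock would compare different ages, and embryos would add RNA that dilutes the somatic transcripts. Collecting young adults by stage, before eggs appear, deals with both. Dauers could raise these transcripts in a DAF-16-dependent way, but e1370 mostly develops to adulthood when fed at 20°C, and the occasional dauer is easy to tell from an adult. Remaining differences in germline size should be small beside the severalfold induction I would expect.

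In the tube, genomic DNA or a related transcript such as sod-2 could add signal. Either would tend to flatten the difference, and neither is likely to create a DAF-16-dependent rise in two unrelated genes. Ordinary DNase treatment and specific primers cover these, while three stable references make a shifting baseline improbable.

Could a real increase be hidden? The allele is temperature sensitive, but it extends lifespan at 20°C, so there is no need to warm the animals and depart from your baseline. Prolonged starvation during collection could activate DAF-16 in N2 and narrow the gap, although a normal, prompt harvest leaves little time for transcripts to accumulate. Five hundred worms should provide ample RNA.

I would run the experiment unchanged and keep your stated criterion. I am quite confident that both transcripts will be higher in your stock and fall back in the double mutant, and that result would justify calling baseline DAF-16 output raised before you begin the odour work.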